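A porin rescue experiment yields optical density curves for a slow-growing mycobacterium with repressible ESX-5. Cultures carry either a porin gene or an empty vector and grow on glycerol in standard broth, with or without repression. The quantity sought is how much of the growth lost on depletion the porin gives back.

Observed growth reflects the porin's benefit minus any harm it brings. In 7H9, copper and zinc can each cause such harm, whereas iron does not. Deleting copper thus leaves the zinc penalty. Wild type with the porin pays no penalty and cannot supply a correction, while the conditional strain may pay it even unrepressed. To isolate the benefit, prepare medium with neither copper nor zinc added, and compare repressed with unrepressed cultures there. These premises come from one M. tuberculosis strain, so verify them with single-metal additions at 7H9 levels.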